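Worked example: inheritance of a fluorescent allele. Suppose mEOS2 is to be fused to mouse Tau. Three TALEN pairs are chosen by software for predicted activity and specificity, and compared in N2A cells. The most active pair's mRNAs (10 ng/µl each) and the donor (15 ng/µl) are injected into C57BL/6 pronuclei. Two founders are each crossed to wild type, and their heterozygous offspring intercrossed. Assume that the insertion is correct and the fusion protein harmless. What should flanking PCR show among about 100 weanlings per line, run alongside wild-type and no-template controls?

A TALEN pair cuts where its two halves bind at the right spacing to bring their FokI domains together. Repair from the donor then places mEOS2 in the Tau gene, Mapt, where it is inherited like any other autosomal allele. Primers flanking the insertion give a short wild-type product and a knock-in product roughly 700 bp longer.

Could cuts at similar sequences elsewhere disturb the count? An unintended mutation would have to affect survival or transmission and also be linked to Mapt. An unlinked mutation, even a recessive lethal, would remove pups equally from all three genotypes. A harmful hit nearby is very unlikely with a pair selected for specificity and supplied as short-lived mRNA, and the same accident in two independent founders is less likely still. It gives no reason to change the prediction.

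Founders may be mosaic and transmit the allele to fewer than half their pups, but their heterozygous offspring pass it to half their gametes. Each intercross should therefore give a 1:2:1 ratio: about 25 wild types with only the short band, 50 heterozygotes with both bands, and 25 homozygotes with only the long band. Sampling alone will commonly move each count by four or five, and sometimes by twice that. The long band may be fainter in heterozygotes because the shorter product amplifies more readily. The wild-type control should show only the short band, and the no-template lane should be empty.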